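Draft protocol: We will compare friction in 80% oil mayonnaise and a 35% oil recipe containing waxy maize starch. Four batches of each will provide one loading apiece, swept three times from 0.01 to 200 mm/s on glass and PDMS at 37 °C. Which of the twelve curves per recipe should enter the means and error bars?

Comments: These curves have an order, and measuring may change what is measured next. Collapsing distinct groups conceals an effect limited to one, much as a whole-cell receptor assay can miss a loss from the cell surface by also counting internal stores.

Here the full-fat advantage should lie mostly in sweep 1, since friction can then fall more in the starch recipe. Using all twelve would narrow the gap and count systematic change as scatter. Using the last eight could hide it. The sweeps are successive sample states and need separate statistics.

1. Rest each loading for five minutes before every sweep.
2. Retain sweep 1 as the nearly intact product.
3. Calculate each speed's mean and standard deviation from the four same-numbered sweeps.
4. Compare recipes within each sweep number, with n = 4.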